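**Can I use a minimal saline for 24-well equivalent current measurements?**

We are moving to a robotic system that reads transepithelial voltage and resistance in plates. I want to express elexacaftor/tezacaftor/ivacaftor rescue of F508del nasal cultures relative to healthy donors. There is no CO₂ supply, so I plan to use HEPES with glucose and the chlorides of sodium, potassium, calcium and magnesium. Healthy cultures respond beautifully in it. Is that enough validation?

**Best answer:** No, add phosphate first. Corrected F508del passes less current without it, whereas healthy cultures are unaffected, so your validation would miss the loss and your percentages would understate rescue. This is a property of the cells and should carry over to plates.

On both sides, swap 4.9 mM KCl for 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, at pH 7.4 and 37°C. Leave apical sodium in, as the benefit depends on it. Compare groups by CFTRinh-172-sensitive equivalent current. Evidence is limited, so gauge the effect yourself using matched phosphate-free wells.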